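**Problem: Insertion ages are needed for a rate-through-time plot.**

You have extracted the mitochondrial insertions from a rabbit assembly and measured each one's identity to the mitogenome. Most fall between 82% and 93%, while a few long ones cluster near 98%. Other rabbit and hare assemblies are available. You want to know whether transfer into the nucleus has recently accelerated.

**Possible cause of the cluster:** The insertions may be young, or they may be old copies whose bases were replaced with mitochondrial sequence during assembly. Inflation from about 90% to 98% moves an event roughly five times closer to the present, so a few such errors can mimic a burst. Correct placement offers no protection. The mechanism remains an inference, and most loci are sound, so do not simply discard high values.

**Diagnosis:** Match each locus across independent assemblies using its nuclear flanks. Compute every copy's identity against one tandemly duplicated mitogenome. Orthologues should score almost alike. Flag a copy that exceeds the others by several points, and any nearly identical insertion also found in hares.

**Remedy:** Reassemble flagged loci, and those without a comparison, from raw long reads that extend into the flanks. Leave unresolved loci undated, noting that they could be far older than they appear. Date the corroborated sequences, then check that shared insertions predate the relevant split and that clean empty sites fit a later origin. Plot age ranges, and consider acceleration only if the young cluster survives.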